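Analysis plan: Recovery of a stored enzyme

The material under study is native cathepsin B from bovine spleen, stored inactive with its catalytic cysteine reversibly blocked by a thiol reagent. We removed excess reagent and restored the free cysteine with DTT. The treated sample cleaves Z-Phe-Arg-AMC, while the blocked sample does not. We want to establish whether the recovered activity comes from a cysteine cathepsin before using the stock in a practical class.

The standard test demands near-complete E-64 inhibition, which can wrongly reject repaired, naturally inactive paralogs carrying other substitutions. This stock is native cathepsin B with no altered residues, so the standard test is appropriate.

We will preincubate reduced enzyme for fifteen minutes with either 10 µM E-64 or vehicle, then add substrate. Residual activity will be the inhibited initial slope divided by the vehicle slope, both blank-subtracted. A value near zero will support the assignment. Substantial remaining activity will prompt checks for faulty inhibitor or a contaminating protease.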